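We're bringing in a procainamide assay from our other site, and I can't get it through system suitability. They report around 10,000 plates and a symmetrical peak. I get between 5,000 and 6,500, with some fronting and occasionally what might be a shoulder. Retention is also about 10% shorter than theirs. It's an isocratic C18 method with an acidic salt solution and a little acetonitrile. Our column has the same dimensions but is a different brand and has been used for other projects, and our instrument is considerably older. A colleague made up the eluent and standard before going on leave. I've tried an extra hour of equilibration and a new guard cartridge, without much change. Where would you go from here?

I'd remake the standard and eluent yourself first. Fronting with a shoulder suggests that the standard is in too strong a solvent, while the short retention points to the eluent or column.

1. Prepare the standard in mobile phase and compare it with the old one, overlaying about six injections of each. If only the new one is consistently sharp, the old preparation was responsible. If both front, dilute fivefold to check for overload.
2. Make fresh eluent, checking the salt form and concentration, any additive and whether pH is adjusted before adding acetonitrile. At low organic content, one extra percentage point could explain your retention shift. If the salt is a chaotrope such as hexafluorophosphate, which retains bases by pairing with them, too little shortens retention and may let even 1 µL of methanol distort the peak erratically. That isn't established for procainamide, so check by repeating step 1 with the fresh eluent.
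3. Fit a new column of their exact brand and particle size, and order it now. C18 phases differ considerably for bases, and yours may have a void or retained additives. Check the label too, as 5 µm particles in place of 3 µm could explain most of the missing plates.
4. If the peak is symmetrical but plates remain low, suspect instrument dispersion. A well-retained neutral compound giving far more plates supports this. Use short 0.12 mm bore tubing, a smaller flow cell and a faster detector response.

Ask the other site for their chromatogram, actual preparation steps and plate formula. If you still can't match them, borrow their working column, eluent and standard, which leaves your instrument as the main variable.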